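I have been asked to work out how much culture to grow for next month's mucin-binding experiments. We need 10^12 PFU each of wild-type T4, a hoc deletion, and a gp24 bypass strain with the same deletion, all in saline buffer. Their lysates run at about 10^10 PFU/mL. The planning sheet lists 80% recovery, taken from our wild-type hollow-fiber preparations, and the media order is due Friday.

The volume I need is required PFU/(lysate titer × recovery), which gives 125 mL for wild type. But can I borrow that recovery for the others? T4 lacking both gp24 and Hoc can lose infectivity in a hollow-fiber loop even while fully retained. Hoc hardly matters for heat or pH tolerance, so this is easy to overlook. If recovery were only a tenth, I would need a liter.

I will assign the double mutant to gravity size exclusion on Sepharose 4B in the assay buffer and collect the void peak. A small run will give me its own recovery, calculated as (output titer × output volume)/(input titer × input volume). I also need to ask what titer the assay requires, because the column dilutes.

If we still want the cartridge, I will first pilot each mutant beside wild type at the intended settings, with unpumped controls. The evidence is too thin to supply a loss figure, so I will order spare medium and fix the culture volumes once I have repeatable recoveries.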